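Anyone using the zebrafish reporter mpeg1:mCherry would assume that a red cell is a macrophage. From my reading, though, some neutrophils at larval tail wounds are red as well. Sharper images can't correct the resulting overcount; it takes a separate neutrophil label. What I take from this is that measuring a marker better doesn't make it more exclusive.

Now for my own planning.

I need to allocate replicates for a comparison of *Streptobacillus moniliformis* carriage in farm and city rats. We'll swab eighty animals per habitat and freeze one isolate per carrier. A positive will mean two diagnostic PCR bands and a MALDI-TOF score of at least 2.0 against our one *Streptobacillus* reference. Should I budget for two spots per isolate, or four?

Either number assumes that my rule selects a single species, although relatives missing from its validation could satisfy it every time. The score is my red fluorescence, sister species are the neutrophils, and extra spots are merely sharper images. Carriage would come out too high, and if a sister lineage favoured farms, I could report a false habitat difference.

Unlike the second label in the fish, my PCRs won't expose the intruder. A strain with only about 89% average nucleotide identity (ANI) can pass both and score 2.0 or more, despite the clear failure of distant relatives. So far, then, I've designed a survey that identifies only the genus. Other labs' findings are mixed, and I need to check whether this happens here.

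I'll keep two spots and spend the savings on sequencing *groEL*, *recA* and *gyrB* from each isolate. Each stays "*Streptobacillus* sp." until it clusters with the type strain and confirmed members. I'll resolve neighbouring branches by ANI, using the 95–96% boundary, before calculating carriage for either habitat.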